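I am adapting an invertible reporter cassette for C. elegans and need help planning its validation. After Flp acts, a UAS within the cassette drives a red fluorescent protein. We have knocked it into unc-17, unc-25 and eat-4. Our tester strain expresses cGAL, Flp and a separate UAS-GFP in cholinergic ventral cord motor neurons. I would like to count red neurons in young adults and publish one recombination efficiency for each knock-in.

A single tester cannot give each knock-in a general efficiency. Carrying a UAS does not guarantee expression inside a gene that the cell keeps silent. That warning rests on two fly loci in one cell type, so treat it as something to test in worms.

Write down a prediction for each pairing. Your neurons express the acetylcholine transporter unc-17, so that insertion should label. The GABA synthesis gene unc-25 and the glutamate transporter eat-4 belong to other transmitter types, so those insertions may show nothing.

Build a pan-neuronal cGAL and Flp strain now, and cross both doubtful alleles to it. Look for reproducible subsets of red neurons. Run unc-17 with your motor neuron tester in parallel. If both checks succeed, a dark pairing is a valid finding. An allele that is dark in both backgrounds needs its strain and cross checked.

For each worm, divide red-and-green neurons by all green neurons. Publish this by locus and cell type as a minimum for inversion, and use orientation-specific PCR on sorted cells before claiming that dark neurons never recombined.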